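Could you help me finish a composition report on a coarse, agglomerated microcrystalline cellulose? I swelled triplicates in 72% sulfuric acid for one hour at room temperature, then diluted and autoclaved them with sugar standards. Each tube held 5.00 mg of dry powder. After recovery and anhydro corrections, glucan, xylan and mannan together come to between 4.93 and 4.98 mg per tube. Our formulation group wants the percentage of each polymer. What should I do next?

Sugar readings like these arise when concentrated acid swells the cellulose and hot dilute acid splits the accessible chains into monomers. Anything that stays solid never reaches the detector. In some coarse, agglomerated grades, an hour leaves enough cellulose behind to depress glucan and overstate the hemicellulose fraction. The sugars then fall well short of the weighed mass, and ball-milling followed by four hours of room-temperature swelling is worth trying.

Your corrected sugars, however, account for about 99% of what you weighed. There is no appreciable missing cellulose to recover, so keep your one-hour results.

For each tube, divide the mass of each polymer by 5.00 mg and multiply by 100. You have already allowed for sugar losses and for the water added during hydrolysis, so apply neither correction again. Give the formulation group the mean and standard deviation for glucan, xylan and mannan on a dry basis. Include the unscaled total and your hydrolysis conditions. This lot needs no milling or extra time in acid.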